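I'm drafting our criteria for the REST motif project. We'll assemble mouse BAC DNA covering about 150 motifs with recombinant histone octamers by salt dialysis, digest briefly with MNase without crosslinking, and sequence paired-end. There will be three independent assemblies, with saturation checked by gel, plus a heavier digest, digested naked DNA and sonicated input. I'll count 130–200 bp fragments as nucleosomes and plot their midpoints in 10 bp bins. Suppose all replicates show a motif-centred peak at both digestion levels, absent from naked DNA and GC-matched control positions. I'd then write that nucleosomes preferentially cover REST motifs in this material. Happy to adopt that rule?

A protected fragment of 130–200 bp needn't be a nucleosome in nuclei, where REST and its partners could shield DNA around the motif, although labs have reported mixed results on that. Here, though, the only proteins offered to the DNA are recombinant histones. There is no REST, remodeller or crosslinked complex to produce a rival footprint. Partial histone particles mostly protect shorter pieces, closely packed pairs mostly longer ones, and the gel check guards against badly loaded assemblies, so the size window seems reasonable to me.

What else distinguishes motif positions from their comparators? Base composition affects both octamer affinity and survival in MNase, but a general GC effect should appear at the matched positions too. The motif's particular sequence could influence cutting, yet that alone should leave a signal in digested naked DNA. Naked DNA is an imperfect mimic, since cleavage preferences also affect which nucleosomes get released early or destroyed late. Such selection should change with digestion, however, and the rule requires the peak at both levels. Midpoints also place the relevant cuts some 65 to 100 bp from the motif centre, well outside the motif itself.

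Unequal BAC abundance or mappability could make some regions look enriched, but the sonicated input would reveal that, and abundance varies over whole clones, so it wouldn't create a local peak aligned on motifs. Three independent assemblies address the accidents of one dialysis. About 150 sites is a reasonable basis for an aggregate profile, and the sentence makes no claim that every site is covered.

The remaining difference is between salt-dialysed chromatin and a living mouse cell. That would matter for a statement about occupancy in vivo or about how REST gains access, but the wording is confined to this material. It also stops short of saying that the motif itself causes the positioning. A reproducible concentration of nucleosome midpoints over the motifs, missing from both comparators, supports just what is being claimed.

Yes, I would adopt the rule as written.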